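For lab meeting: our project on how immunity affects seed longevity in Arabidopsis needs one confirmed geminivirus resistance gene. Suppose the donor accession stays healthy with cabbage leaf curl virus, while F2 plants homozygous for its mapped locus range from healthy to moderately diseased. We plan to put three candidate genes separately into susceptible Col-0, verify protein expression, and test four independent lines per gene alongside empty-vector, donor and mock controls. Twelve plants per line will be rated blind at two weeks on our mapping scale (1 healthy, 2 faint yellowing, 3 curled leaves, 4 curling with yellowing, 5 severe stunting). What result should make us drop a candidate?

We might be tempted to drop anything that fails to make Col-0 as healthy as the donor. That expectation comes from dominant resistance genes that work by themselves in almost any background, so let's see whether ours behaves that way.

Our F2 plants carry two donor copies of the entire locus, yet some become moderately diseased. Variable inoculation could contribute, but the donor stays healthy, which points toward other donor genes helping. Col-0 transformants will have none of those helpers. The right gene could therefore give us curled, yellowing plants, and a cutoff of 1 or 2 would discard it.

Could we simply drop whatever matches the empty vector? Four independent lines and verified protein largely dispose of position effects and silencing, and blinding handles scorer bias. But our scale is coarse where we now need it: a partly protected plant and an unprotected one could both score 4. Twelve plants per line won't recover a difference the scale cannot register. We also haven't established that the locus is dominant. If resistance comes from an altered host factor the virus needs, Col-0's own allele could mask the correct transgene completely.

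So we need to know what the whole locus does in this background, and the donor control can't tell us. We should add plants with the locus backcrossed into Col-0, comparing homozygotes, heterozygotes and noncarrier siblings, and measure viral DNA by qPCR alongside the scores. This takes extra generations, but it makes a negative interpretable.

We drop a candidate only if its expressing lines match the empty vector in both symptoms and viral DNA, precisely enough to exclude the protection seen in those heterozygotes. Consistent partial protection keeps it in. If the heterozygotes show no protection themselves, a negative transgenic result eliminates nothing, and the candidate needs testing by allele editing instead. Dropping one merely because its plants get sick carries a real risk of losing the gene we want.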